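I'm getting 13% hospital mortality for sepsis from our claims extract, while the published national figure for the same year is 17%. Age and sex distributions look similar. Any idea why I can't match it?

Most likely you and the national report are defining sepsis differently, which can easily move mortality by four points without changing age or sex much. Compare cases per 100,000 people first: a higher rate suggests you're including milder cases, while a similar one points toward missed deaths.

1. Your case definition may be broader. The report may require organ dysfunction or shock, so copy its code list. Check diagnosis position too, because using only the principal diagnosis drops hospital-acquired sepsis, which is deadlier.
2. The outcome may differ. Check whether their figure covers 30 days or includes hospice discharges, and whether your discharge status is ever missing.
3. You may be counting claims rather than stays. Interim bills and transfers add apparent survivors, so merge them into episodes and take the final status. Drop any continuous enrollment requirement after admission, since it removes people who die.
4. Your population may differ. A single payer can miss poorer patients or referral centers. Compare the share with septic shock, and mortality within that group.

Apply their methods one change at a time, recording cases and deaths at each step. If a gap remains, ask the authors for their code or run yours on the national discharge file. If they used clinical criteria such as Sepsis-3, claims won't reproduce their figure, and you can report yours as mortality in coded sepsis.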